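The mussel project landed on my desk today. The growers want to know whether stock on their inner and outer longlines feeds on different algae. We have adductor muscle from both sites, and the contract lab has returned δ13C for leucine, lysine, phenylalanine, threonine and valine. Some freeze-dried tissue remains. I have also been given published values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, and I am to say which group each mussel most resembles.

I could join the tables on their shared columns and run a linear discriminant analysis, but our report has no isoleucine. The cultures separate well on six amino acids, and still separate without lysine. Without isoleucine, diatoms and prasinophytes overlap. If one longline depends on each, I could miss the very difference the growers are asking about, while the software happily labels every mussel.

My first job is therefore to ask whether the lab can recover isoleucine from the chromatograms or rerun the spare tissue. Then I will work through the rest.

1. I will centre every culture and mussel over an identical panel, subtracting each sample's panel mean from each of its δ13C values. The results sum to zero, so I can drop one column afterwards at no cost. Never having measured an amino acid is a real loss.
2. I will fit the cultures with all six and again with our five, recentring each time, and compare leave-one-out confusion matrices pair by pair. Overall accuracy could conceal one merged pair. The evidence for the overlap is limited to one library, so I need my own error rate.
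3. If the pair merges and isoleucine is unobtainable, I will report a pooled diatom and prasinophyte source. Should the growers need precisely that distinction, I will skip assignment and compare individual centred amino acids between longlines, which can reveal a difference without naming the alga.
4. If their real interest is where a mussel fed, I will train on mussels of known origin, add phenylalanine and lysine δ15N, and cross-validate. Nitrogen alone can look alike in different habitats.
5. I will check each mussel's distance from the culture clusters, because the library lacks cyanobacteria and the classifier must pick a known class.

My report will describe resemblance, since these assignments are not diet proportions.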